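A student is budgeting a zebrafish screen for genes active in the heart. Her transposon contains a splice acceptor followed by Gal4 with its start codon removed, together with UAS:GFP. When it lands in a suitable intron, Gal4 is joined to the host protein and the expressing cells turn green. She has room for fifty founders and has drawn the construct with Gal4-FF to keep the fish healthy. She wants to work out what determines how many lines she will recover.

A line is recovered only when an in-frame insertion is inherited and visible. For N founders, expected lines = N × transmitted fusions per founder × fraction detectable.

Detection depends on fusion abundance and activator strength. The host gene sets abundance, and the fusion partner may reduce activity. Attenuation can therefore push the detectable fraction toward zero, where increasing N barely helps. This mechanism is inferred, and the evidence covers one backbone.

She should default to Gal4-VP16, whose overexpression toxicity has not been evident in such fusions. Before raising any Gal4-FF founders, she should inject both versions with transposase, image them identically at three days, and redesign if Gal4-FF is dimmer.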